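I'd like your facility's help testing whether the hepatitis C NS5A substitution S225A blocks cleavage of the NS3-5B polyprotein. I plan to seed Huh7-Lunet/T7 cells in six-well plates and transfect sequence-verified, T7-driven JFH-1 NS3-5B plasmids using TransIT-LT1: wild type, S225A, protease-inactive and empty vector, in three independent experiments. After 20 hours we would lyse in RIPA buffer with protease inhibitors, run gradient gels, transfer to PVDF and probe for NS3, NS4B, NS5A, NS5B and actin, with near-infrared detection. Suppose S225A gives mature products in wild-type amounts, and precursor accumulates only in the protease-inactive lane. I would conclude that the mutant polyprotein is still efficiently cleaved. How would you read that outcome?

The first thing to consider is whether anything besides cleavage could set the amounts of mature protein. Substitutions at S225 can impair replication, which would confound a replicon experiment. Here, T7 polymerase supplies the transcripts and NS3-5B is expressed without needing to replicate. The transfection reagent could stress the membranes on which processing occurs, but all lanes receive it, and the wild type shows that processing survives the treatment.

Lysis deserves a closer look, because ordinary inhibitor cocktails inhibit NS3-4A poorly, so precursor could in principle be cleaved in the tube. However, RIPA dilutes the proteins and disrupts their membrane organization, making it unlikely that a large backlog would be converted neatly into wild-type amounts of every product. Large, hydrophobic precursors might also be lost in the pellet or transfer badly, but your protease-inactive lane shows that you can recover and detect them. A hidden block would also deplete mature NS5A and its neighbor.

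The substitution may reduce NS5A hyperphosphorylation and shift signal between its two bands. That small shift would not resemble an uncleaved NS4B-5A or NS5A-5B species, and the NS4B and NS5B blots report on both junctions independently of the NS5A antibody. Finally, a 20-hour sample could miss a modest delay in cleavage. That would matter for a claim of identical kinetics, but you are asking whether processing is blocked.

I would go ahead as planned and read that outcome as you do: the S225A polyprotein is still efficiently cleaved in this system. I am confident that the risk of overlooking a substantial processing defect is low.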